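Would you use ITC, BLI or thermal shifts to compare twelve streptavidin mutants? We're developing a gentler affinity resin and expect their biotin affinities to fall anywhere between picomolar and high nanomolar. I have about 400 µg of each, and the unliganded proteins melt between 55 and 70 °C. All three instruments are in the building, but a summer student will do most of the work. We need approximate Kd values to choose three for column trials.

I'd use thermal shifts for all twelve, then ITC on the finalists. Melts cover your whole affinity range, use little protein and are easy for a student. Direct ITC can't resolve Kd much below a few nanomolar, and free biotin is too small for routine BLI.

1. Exchange the proteins into your column buffer, preferably phosphate or HEPES. Watch for a second, higher transition without ligand, which can mean biotin carried over from expression.

2. Pilot the likely tightest and weakest mutants. Use 20 µL wells with 5 µM binding sites and 5× SYPRO Orange, heating at 1 °C per minute to 99 °C.

3. Run a blank and eleven twofold biotin dilutions from 2 mM, in duplicate. This takes about 40 µg per mutant. Include the same reference mutant on every plate.

4. Expect the tightest to melt off scale, since saturated wild type melts near 112 °C. These are unlikely to elute gently anyway. Double transitions below one biotin per site are normal, and are best left out of the fit.

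5. Fit Tm against concentration with a model that includes ligand depletion and each mutant's unfolding enthalpy, estimated from its melt or by DSC. Treat the Kd values as order-of-magnitude estimates, because the tetramer unfolds irreversibly and extrapolation to 25 °C depends heavily on binding enthalpy. If Tm jumps and then flattens at one biotin per site, possibly through slow dissociation, fitting the plateau will make that mutant look too weak. Use just the blank and first saturated point, and mark the Kd as unconfirmed.

6. Run ITC at 25 °C on the best four or five, with 10 µM sites and 100 µM biotin in matched buffer. A small-cell run takes about 50 µg and gives Kd, active fraction and the enthalpy to improve your thermal fits.

For elution with biotin, I'd choose three spanning roughly 10 nM to several hundred nanomolar, and confirm by size exclusion that they remain tetramers.

BLI becomes the better first choice if you already know which biotinylated protein the resin must release. Immobilize the mutants, bind a singly biotinylated target to avoid avidity, and follow dissociation in buffer and then in 2 mM biotin. That mimics your wash and elution.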